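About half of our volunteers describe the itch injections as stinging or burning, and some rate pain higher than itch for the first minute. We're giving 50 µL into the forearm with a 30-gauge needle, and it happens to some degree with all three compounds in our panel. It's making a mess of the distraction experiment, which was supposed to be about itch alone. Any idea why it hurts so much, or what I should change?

With all three compounds hurting, I would suspect the shared vehicle or the injection itself. Check the pH and osmolality of the final solutions first, aiming for about pH 7 to 7.4 and 290 mOsm/kg. Acidic stocks, citrate, water as a diluent and residual ethanol or DMSO can all sting. Where stability allows, have them made up in sterile, isotonic phosphate-buffered saline and use them at room temperature.

Next comes distension, since 50 µL pushed quickly into the dermis hurts even through a fine needle. Try 10 to 20 µL over five to ten seconds, bearing in mind that keeping the same dose means a higher concentration. Use a fresh needle and let the alcohol wipe dry completely. The third possibility is the compounds themselves, as many pruritogens also prick or burn, especially at higher doses.

You can separate these in an afternoon with five or six volunteers. Give blinded injections of plain saline at 50 and 20 µL, your vehicle, and one compound at its full and one-third concentration, rating itch and pain separately every 15 seconds. If saline hurts, change the volume and technique. If vehicle hurts more than saline, reformulate. If only the compound hurts, lower its dose.

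For the distraction experiment, start the task once the sting has faded, probably at 60 to 90 seconds, provided enough itch remains. Fix that window from the pilot and use it in every condition. Keep a separate pain rating, and tell volunteers to expect a brief sting that they should not count as itch. Your existing data may be usable from the second minute onwards, if you label that analysis as post hoc.

If pain still competes, switch to histamine by iontophoresis or a prick through a 1% drop, which usually gives a cleaner itch. Cowhage spicules are the usual nonhistaminergic option, but they prick and burn too. Avoid adding lidocaine, because it will alter the itch as well.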